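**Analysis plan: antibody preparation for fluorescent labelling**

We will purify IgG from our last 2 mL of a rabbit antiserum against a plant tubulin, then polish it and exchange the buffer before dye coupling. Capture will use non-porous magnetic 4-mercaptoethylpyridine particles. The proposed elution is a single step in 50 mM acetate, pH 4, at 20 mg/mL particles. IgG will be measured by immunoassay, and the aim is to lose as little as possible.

We should elute twice with 0.5 M acetate, pH 4, at 20 mg/mL particles, unless a pilot shows that 50 mM suffices. One weak elution is expected to return under a fifth of bound IgG, against roughly three-quarters, less pure, for one strong elution.

Given the variation between laboratories, two small, equal aliquots will first receive ten minutes in either buffer, with no lowering of pH. We will record IgG released as a fraction of IgG bound, purity and eluate pH. If weak-buffer recovery is inadequate, the remaining material will receive both 0.5 M elutions.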